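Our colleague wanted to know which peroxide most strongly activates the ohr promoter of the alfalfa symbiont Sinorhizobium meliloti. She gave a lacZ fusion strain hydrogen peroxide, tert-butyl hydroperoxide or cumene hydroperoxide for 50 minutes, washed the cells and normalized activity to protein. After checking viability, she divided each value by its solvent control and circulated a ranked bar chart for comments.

The arithmetic is sound, but the chart may mix promoter response with reporter damage. Each peroxide could disable a different fraction of the β-galactosidase. Inactive enzyme still counts as protein, washing does not revive it, and viable cells can contain it.

She should repeat the exposure with three independent cultures, sampling each flask for enzyme and RNA. Quantitative RT-PCR should cover ohr, lacZ and a reference shown to be stable, with reactions omitting reverse transcriptase. Taking ΔCt as target minus reference Ct, efficient primers give fold induction as 2^(ΔCt solvent − ΔCt peroxide). Both readouts belong on the chart, with mRNA deciding the order.

Damage at her doses is unproven, so two checks should determine whether the enzyme bars are reliable. Untreated extract should keep its activity through 50 minutes with each peroxide, with reductant withheld until the assay. An identically treated operator-deleted fusion should maintain activity relative to lacZ mRNA. Any loss beyond scatter calls for retesting at a lower dose or relying on transcripts throughout. Extract losses cannot serve as correction factors.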